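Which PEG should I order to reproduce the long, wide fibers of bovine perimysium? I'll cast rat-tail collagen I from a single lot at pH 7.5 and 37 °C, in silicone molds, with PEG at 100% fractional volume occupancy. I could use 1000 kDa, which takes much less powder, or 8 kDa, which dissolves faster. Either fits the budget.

Best answer: Variation between collagen lots is the customary worry, but using one lot removes it from this choice.

You're choosing on convenience between additives that will be present while a structure forms. Even when they exclude similar amounts of space, chains of different lengths give the building blocks different surroundings to move through. The choice can therefore be recorded in the product long after the additive is gone.

Here that record is fiber size. The 1000 kDa option yields short microfibers, possibly because its viscosity obstructs collagen assembly. You would save powder and get something closer to kidney.

Order the 8 kDa. In this system it gives long, thick bundles, larger than those from heavier PEG or 4 °C gelation, with uncrowded gels at the fine extreme. Start with a 400 mg/mL stock in PBS, mixed half and half with 2.25 mg/mL neutralized collagen. Incubate for an hour and wash twice. If imaging shows that you've overshot the tissue, move toward 35 kDa at unchanged occupancy.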